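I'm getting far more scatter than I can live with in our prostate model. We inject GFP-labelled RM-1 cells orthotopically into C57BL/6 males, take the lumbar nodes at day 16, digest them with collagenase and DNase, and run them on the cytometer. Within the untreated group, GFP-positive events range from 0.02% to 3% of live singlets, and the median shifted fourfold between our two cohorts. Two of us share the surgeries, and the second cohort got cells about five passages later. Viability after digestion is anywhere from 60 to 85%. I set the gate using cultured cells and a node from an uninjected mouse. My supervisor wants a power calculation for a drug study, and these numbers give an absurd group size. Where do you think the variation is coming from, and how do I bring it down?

My best bet is real variation in tumour growth, from injection leakage and passage drift, compounded by immune selection against GFP. Use one freshly sorted, banked passage and one surgeon, or balance surgeons across groups. Inject about 10 µl slowly and exclude leaks by preset rules. Collect at matched primary size, since a fixed day confounds spread with growth.

First, plot your existing values against surgeon, primary weight and viability, and compare GFP in both passages. If primaries lose GFP, consider GFP-tolerant hosts.

Your lowest values may be background. Gate on nodes from mice bearing unlabelled RM-1, exclude CD45-positive cells, which can carry ingested GFP, and standardise digestion. Follicular dendritic cells are CD45-negative and can retain tumour-derived tdTomato, and possibly GFP, so also exclude CD21/35-bright events and check a few sectioned nodes for intact GFP-filled cells. Use counting beads to report cells per node, since node swelling distorts percentages.

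Power on log-transformed counts, blocking by cohort, which should shrink the groups. If scatter persists, try transgene qPCR on whole nodes.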